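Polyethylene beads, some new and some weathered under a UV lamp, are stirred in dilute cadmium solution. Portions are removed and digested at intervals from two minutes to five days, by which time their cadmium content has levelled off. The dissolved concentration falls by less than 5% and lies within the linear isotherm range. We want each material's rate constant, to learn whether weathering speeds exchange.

While a diffusion layer is forming inside a polymer, the inward flux exceeds its steady-state value. Represent this early flux as r0·exp(−t/τ), with initial rate r0 and relaxation time τ. As it fades, steady exchange, k(qe − q), takes over and carries the content q to its plateau qe:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

After several τ, only dq/dt = k(qe − q) remains, which integrates to:

q = qe − (qe − q0)exp(−kt)

The late curve therefore extrapolates back to q0, the head start supplied by the transient. Forcing q0 to zero makes k absorb that head start, inflating it up to about tenfold despite a convincing fit. Unequal inflation can reverse the ranking of new and weathered beads.

So fit the second equation with q0 free, omitting (0,0), which would restore much of the bias. Use those estimates to fit the first numerically from q(0) = 0, keeping all parameters positive and trying several τ values with r0 ≈ q0/τ. Prefer it if it reproducibly removes early misfit, though that does not prove the mechanism.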